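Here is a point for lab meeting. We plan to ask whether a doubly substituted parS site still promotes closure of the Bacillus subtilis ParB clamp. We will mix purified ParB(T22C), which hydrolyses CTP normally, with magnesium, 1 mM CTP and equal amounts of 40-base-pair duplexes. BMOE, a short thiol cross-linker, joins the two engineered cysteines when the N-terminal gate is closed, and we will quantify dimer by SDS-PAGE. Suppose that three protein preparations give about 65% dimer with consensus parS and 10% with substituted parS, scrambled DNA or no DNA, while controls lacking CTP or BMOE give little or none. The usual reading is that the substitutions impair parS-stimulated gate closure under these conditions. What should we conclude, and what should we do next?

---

I want to know whether the substituted site could be closing clamps perfectly well and still leave me with only 10% dimer. A bad protein preparation won't do it, because all three respond to consensus parS. Nor does indiscriminate cross-linking explain the contrast, since the signal needs CTP and scrambled DNA adds nothing over no DNA.

Could clamps close and then escape detection? As I understand ParB, closed clamps leave parS and slide off the ends of short duplexes. That would matter if I were measuring retention on DNA, but BMOE reports on the protein's gate wherever the protein is. The consensus duplex is also the same length and gives a strong signal.

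Hydrolysis is the next candidate, because the gel reflects a balance between closing and reopening. For faster reopening to explain the result, though, the substituted DNA would have to keep influencing a clamp that has already left it. The protein and nucleotide are identical across reactions, and 1 mM CTP should be ample at ordinary protein concentrations. If anything, a productive site would have to consume CTP much faster than consensus to exhaust it, which seems far-fetched.

I also wonder about the DNA itself, since parS is palindromic and its strands can form hairpins. But the consensus shares that tendency and works, and substitutions would generally weaken the symmetry. Nothing here points to a selective annealing failure.

That leaves weaker binding versus normal binding with poor triggering of closure. The assay cannot separate them, but either would impair parS-stimulated closure, so the claim holds both ways. Likewise, a little residual activity might appear at higher DNA concentrations, which is why I would say impaired under these conditions and not abolished.

I am confident that the usual reading is right. At lab meeting I will conclude that the two substitutions reduce parS-stimulated gate closure to background in this assay. We should run the comparison as planned and, given these numbers, report it and use the substituted site as a closure-defective variant in the next experiments, with no extra controls.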